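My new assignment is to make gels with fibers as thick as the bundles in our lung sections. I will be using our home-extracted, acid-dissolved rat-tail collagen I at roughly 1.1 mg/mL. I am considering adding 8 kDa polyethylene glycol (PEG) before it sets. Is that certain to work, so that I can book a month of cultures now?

I should try 8 kDa PEG, but image a cell-free pilot first. No, success isn't certain: it can yield tissue-sized bundles with Sigma rat-tail collagen, and our extract may behave differently. Without crowding, I expect only fine mesh. I'll cast triplicates at 0%, 50% and 100% fractional volume occupancy, estimated as 0, 100 and 200 mg/mL final, beside our usual gels. After an hour at 37 °C, I'll wash and image them identically. I'll book cultures only if I get evenly spread bundles nearer lung size, with acceptable stiffness and viability.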